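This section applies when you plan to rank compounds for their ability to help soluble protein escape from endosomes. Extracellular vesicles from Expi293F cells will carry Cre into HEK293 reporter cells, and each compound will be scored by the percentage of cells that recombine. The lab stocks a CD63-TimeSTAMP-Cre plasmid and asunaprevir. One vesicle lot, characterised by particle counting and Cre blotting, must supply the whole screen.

Make the screening lot without asunaprevir, preferably after replacing TimeSTAMP with a Synechocystis DnaB mini-intein carrying C1A and S155D.

1. Reclone if possible, because the intein loads more free Cre.

2. If you retain TimeSTAMP, withhold the drug from transfection through purification. Cre made under inhibition stays anchored despite washout and days of warming, leaving the screen almost no soluble cargo to detect.

3. Harvest near 48 hours and allow no maturation time, because neither linker cleaves further in isolated vesicles.

4. Blot equal particle numbers beside an unanchored Cre control, and record free Cre per particle. Some fusion remains, so total Cre overstates the dose.

5. Digest samples with protease, with and without detergent, to confirm that the cargo is enclosed.

6. Put vesicles alone and vesicles with about 50 µM chloroquine on each plate. For intein lots, the first gives no recombination and the second gives a detectable signal.

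7. Pilot those wells first for a TimeSTAMP lot, whose delivery is unestablished. Start screening if chloroquine gives a clear increase, and switch to the intein if it does not.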